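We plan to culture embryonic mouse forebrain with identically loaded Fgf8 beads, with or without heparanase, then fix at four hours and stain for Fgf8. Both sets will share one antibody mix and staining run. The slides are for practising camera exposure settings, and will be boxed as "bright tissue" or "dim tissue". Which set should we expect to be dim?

Variation between staining batches is the usual worry, but your shared run takes care of that.

More interesting is the single late fixation, since an early signal can be gone by the time it is sought. Monkey blood cells, for instance, can look unresponsive if their brief burst of interferon escapes before secretion is blocked for staining. In heparanase-treated forebrain, the gradient exceeds control at one hour and then collapses, while the bead loses about half its Fgf8 signal by four.

That misleads anyone who attributes the faintness to the tissue, and they need earlier samples and bead-edge measurements. Your labels, though, claim only how bright the finished slide is, and a dim slide serves for exposure practice whatever made it dim. Expect the treated set to be faint, perhaps barely above background, and fix everything at four hours as planned.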